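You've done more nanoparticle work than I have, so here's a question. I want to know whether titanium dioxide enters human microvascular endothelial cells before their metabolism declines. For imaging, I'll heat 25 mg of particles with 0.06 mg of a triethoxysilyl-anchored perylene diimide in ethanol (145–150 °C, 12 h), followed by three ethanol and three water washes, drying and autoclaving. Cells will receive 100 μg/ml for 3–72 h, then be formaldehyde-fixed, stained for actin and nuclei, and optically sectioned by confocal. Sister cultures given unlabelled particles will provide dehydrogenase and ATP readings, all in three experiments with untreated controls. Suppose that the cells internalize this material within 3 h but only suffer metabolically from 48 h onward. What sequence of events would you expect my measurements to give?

Your cells will meet protein-coated agglomerates settling onto them, engulf them, and accumulate them around the nucleus. Would the labelled ones feel different? The dye is at most 0.24% by mass, roughly a few percent surface coverage for typical nanoparticles, so the cells encounter much the same surface. It is unlikely to shift either event by the two days that separate them, and your metabolic readings use unlabelled material anyway. Drying and autoclaving could alter clumping, so process and disperse both batches alike.

Free dye could enter cells and mimic uptake, but covalent anchoring and six washes should leave little, and diffuse membrane staining would look different from particle clusters. Fixation then holds engulfed particles in place, while optical sections against actin distinguish them from those sitting on top.

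Titania can also scatter light in the metabolic assays, so include particle blanks, although this is unlikely to create a delayed fall in both readouts.

I would expect your measurements to give the true order: cytoplasmic fluorescent puncta at 3 h, increasing thereafter, with dehydrogenase activity and ATP near control levels through 24 h and falling at 48–72 h. That would show that entry precedes the decline, though not that it causes it.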